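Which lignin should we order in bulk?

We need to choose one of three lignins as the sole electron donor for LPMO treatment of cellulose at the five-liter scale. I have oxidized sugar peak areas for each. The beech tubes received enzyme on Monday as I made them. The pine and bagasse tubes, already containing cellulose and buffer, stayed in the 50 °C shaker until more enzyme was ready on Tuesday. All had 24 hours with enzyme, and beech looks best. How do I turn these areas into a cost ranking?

Your pine and bagasse spent an extra warm day with cellulose, which can lower oxidized sugar yield even with nothing removed. Your ranking may therefore reflect scheduling. Before costing anything, repeat all three, combining dry lignin, cellulose, buffer and enzyme in one sitting. Don't prewash, since soluble phenolics apparently deliver the electrons. Then divide each lignin dose's cost by its blank-corrected oxidized peak area, and favor the lowest. Evidence for the delay effect is thin and varies among labs, so include replicate delayed tubes to check it.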